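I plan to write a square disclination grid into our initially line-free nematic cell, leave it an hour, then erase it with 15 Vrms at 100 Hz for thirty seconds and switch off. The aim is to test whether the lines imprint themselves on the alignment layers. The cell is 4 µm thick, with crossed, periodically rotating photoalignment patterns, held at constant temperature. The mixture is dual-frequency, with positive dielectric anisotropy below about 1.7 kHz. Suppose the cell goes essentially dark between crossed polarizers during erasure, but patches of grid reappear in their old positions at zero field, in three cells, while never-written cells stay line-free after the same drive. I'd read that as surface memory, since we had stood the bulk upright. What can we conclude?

If the lines did imprint the alignment layers, we'd expect what you describe: the field clears the cell, the altered surfaces bring the grid back, and never-written cells stay clear. Now suppose the surfaces haven't changed at all. Could we still get that?

At 100 Hz we're well below the crossover, so the field should stand the director up, and the darkness agrees. The never-written cells show that the drive doesn't create lines by itself. But does dark mean the old lines have gone?

Taking a threshold of a volt or two, the field coherence length is about 4 µm divided by π, times the ratio of threshold to drive, or roughly 0.1 to 0.2 µm. The director still bends to meet each surface in a layer about that thick, and those layers give little retardation. A disclination also can't vanish just because its surroundings tilt. It has to shrink away, annihilate or leave the cell. It could instead be squeezed into a narrow core or pressed near a substrate, where it would be hard to see and easily pinned. Thirty seconds is ample for reorientation, but needn't be for removing a pinned line. At switch-off, the surviving segments could relax into patches of grid.

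Would they return to the same places? I'd expect so, because the photoalignment patterns already dictate where the twist mismatch favours lines. The never-written cells had no lines to survive, so they stay clear under either explanation, and three cells only show that the effect repeats.

What might separate the two is the waiting time. An imprint should build while the lines sit there, whereas hidden remnants could be present straight after writing. Equal recurrence after seconds and after an hour would count against gradual imprinting. More after an hour would suggest ageing, though that could still be stronger pinning of surviving lines.

So I'd conclude that the cell retains its writing history through this drive. That doesn't establish surface memory, because we haven't shown that the lines were ever erased.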